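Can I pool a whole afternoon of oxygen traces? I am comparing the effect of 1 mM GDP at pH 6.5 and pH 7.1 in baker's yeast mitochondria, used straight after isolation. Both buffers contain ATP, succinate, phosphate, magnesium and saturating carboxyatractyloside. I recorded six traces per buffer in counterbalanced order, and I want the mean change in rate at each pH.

Best answer: In fresh yeast mitochondria, GDP can stimulate respiration far more in the first trace than in later ones, which defeats counterbalancing. However, this happens only when the ADP generated from GDP and ATP can be phosphorylated. Both your buffers contain carboxyatractyloside, which stops that ADP from entering the matrix, so the problem does not arise.

Pool the traces within each pH, including the day's first. Take the rate after GDP minus the rate before it, and compare the two means with their scatter. Small negative values are plausible under these conditions.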